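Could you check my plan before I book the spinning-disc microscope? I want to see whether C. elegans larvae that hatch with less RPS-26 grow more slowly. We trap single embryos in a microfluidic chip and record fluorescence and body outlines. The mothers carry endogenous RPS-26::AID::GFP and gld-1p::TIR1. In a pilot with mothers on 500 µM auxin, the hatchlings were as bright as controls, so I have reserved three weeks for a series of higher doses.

Cross in sun-1p::TIR1 in place of gld-1p::TIR1 before you use that booking. The gld-1p driver can leave hatchling RPS-26 unchanged even at 1 mM auxin, and better optics cannot reveal a loss that never happened. The sun-1p driver acts in both the germline and early embryo. Why gld-1p fails is unresolved, and the evidence is limited to this protein, so include your old strain as a check.

Make the tag and new driver homozygous. Raise mothers without auxin until L4, then give them 250 µM IAA for 24 hours at 25°C, keeping untreated mothers of the same strain. Load 1.5- to 2-fold embryos into auxin-free traps with abundant food and image every 10 minutes.

At hatching, divide background-subtracted fluorescence by body area and normalize to controls. Aim for a 10-15% drop, adjusting the dose only at this point. That is enough to slow early growth. Fit the slope of ln(volume) over roughly 2.5-6 hours after hatching, because protein and growth largely recover during L1.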